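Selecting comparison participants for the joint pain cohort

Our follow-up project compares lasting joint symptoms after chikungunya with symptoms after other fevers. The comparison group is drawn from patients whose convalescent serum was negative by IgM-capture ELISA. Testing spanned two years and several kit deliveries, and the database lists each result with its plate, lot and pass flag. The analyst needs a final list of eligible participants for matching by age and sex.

The natural first move is to filter for negative results on plates flagged as passing. However, that flag may rest on biotinylated IgM controls, which produce signal without functioning antigen or detection antibody. A bad lot could then place chikungunya patients in the comparison group and shrink the apparent difference in symptoms.

1. Before matching, look in each run's record for an independently confirmed chikungunya IgM serum. Admit negatives only if it read positive in that same run, because this shows that the complete reaction worked.
2. Plot that serum's optical density and ratio to the cutoff by date and lot. Investigate values outside the mean plus or minus three standard deviations of good runs, since a drop can signal lost sensitivity.
3. Suspend eligibility wherever the serum was absent or failed. Those records cannot distinguish uninfected patients from missed infections.
4. Retest their stored aliquots on a verified lot, including weak positive and negative sera each time. Strong positives can stay above the cutoff while weaker patients disappear.
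5. Match participants after reclassification, because balancing age and sex cannot repair wrong infection labels.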